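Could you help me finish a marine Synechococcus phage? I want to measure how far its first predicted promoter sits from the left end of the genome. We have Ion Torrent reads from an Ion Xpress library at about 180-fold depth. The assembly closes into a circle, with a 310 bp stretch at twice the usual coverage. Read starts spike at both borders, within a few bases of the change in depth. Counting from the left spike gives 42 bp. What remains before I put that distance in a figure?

A read start records where a library fragment ended, which need not be where the genome ended. When terminal DNA is lost from a library, both the spike and the depth change shift inward, so their agreement cannot validate your distance. In libraries like yours, the shortfall can be around 75 bp, more than the distance you are measuring.

I would run Sanger reactions directly on virion DNA. Place two outward-facing primers within the repeat, each 150–250 bp from the spike it points toward, and read well beyond it. Look for an untemplated A where the trace drops to about half height, because one repeat copy has run out. The preceding base is the terminus. Do both sides, since an exact right end would say nothing about the left. Then recount the promoter distance and repeat length.

For now, label both ends approximate, possibly about 75 bp further out, with 42 bp and 310 bp as likely minimums. Don't simply add 75. The evidence is thin, and your traces may show no shift or a larger one.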